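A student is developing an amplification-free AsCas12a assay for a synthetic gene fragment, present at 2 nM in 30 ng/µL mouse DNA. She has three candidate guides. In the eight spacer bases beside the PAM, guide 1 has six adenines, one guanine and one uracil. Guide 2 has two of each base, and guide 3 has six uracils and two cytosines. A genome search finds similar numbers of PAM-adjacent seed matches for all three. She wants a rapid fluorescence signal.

**Do similar match counts imply similar delays?**
No. Background DNA can slow guides by severalfold different amounts at equal decoy frequency, because time spent at each site also matters.

**How should she rank the guides?**
She should look for about five or more seed purines, then low GC, and avoid pyrimidines, especially uracil. That puts guide 1 first, guide 2 second and guide 3 last, despite its low GC.

**Is that order guaranteed?**
No, the trend has exceptions. She should measure time to half-plateau fluorescence in mouse DNA and choose the shortest.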